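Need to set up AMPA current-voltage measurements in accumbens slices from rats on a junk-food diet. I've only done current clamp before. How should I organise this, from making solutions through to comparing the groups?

Build the experiment around the rectification index, since the usual question is whether the diet adds calcium-permeable AMPA receptors. These pass little outward current, provided you include spermine in the pipette.

A typical internal contains, in mM, 120 caesium methanesulfonate, 10 CsCl, 10 HEPES, 0.5 EGTA, 4 MgATP, 0.3 NaGTP, 5 QX-314 and 0.1 spermine. Adjust to pH 7.3 with CsOH and about 290 mOsm, freeze aliquots, and keep the day's supply on ice. Add 100 µM picrotoxin and 50 µM D-APV to your usual ACSF to isolate AMPA currents.

Cut 300 µm slices, choose core or shell in advance, and record at a steady 30 to 32 °C. Patch medium spiny neurons with 3 to 5 MΩ pipettes, remembering that this internal prevents identification by firing pattern. Hold at −70 mV and allow ten minutes for dialysis. Stimulate locally at 0.1 Hz for EPSCs of 100 to 300 pA. Series resistance now distorts both voltage and current, so monitor it with a 5 mV step every sweep, rejecting cells above 25 MΩ or changing by over 20%.

Collect ten to fifteen sweeps each at −70, −40, −20, 0, +20 and +40 mV, letting the holding current settle each time, then return to −70 mV to check stability. Correct consistently for the junction potential, roughly 10 mV. Responses should reverse near zero, and a slow outward tail suggests incomplete NMDA block.

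Measure averaged peaks from the prestimulus baseline and normalise each curve to −70 mV. Divide the absolute amplitude at −70 by that at +40 mV, so that higher values mean more rectification. Confirm any difference in a subset with 100 µM NASPM, which blocks these receptors.

Start by planning for six to eight rats per group and two to four cells each. Interleave groups blind, matching age, sex and time off the diet, which can affect the result. Compare animal means or use a mixed model with rat as a random effect.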